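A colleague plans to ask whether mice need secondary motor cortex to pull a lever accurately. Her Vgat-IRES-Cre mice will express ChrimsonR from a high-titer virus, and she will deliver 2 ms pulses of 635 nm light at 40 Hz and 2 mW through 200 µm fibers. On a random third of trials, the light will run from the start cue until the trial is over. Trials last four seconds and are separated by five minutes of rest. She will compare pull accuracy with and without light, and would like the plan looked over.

The number that deserves a second look is 40 Hz. In this preparation, 10 Hz already suppresses neighboring neurons completely, and faster trains leave inhibition behind when the light goes off. That matters when an experiment lights one epoch of a trial and treats the next as undisturbed. A deficit that arose in the later epoch could then be blamed on the lit one, so such experiments should use the lowest rate that silences fully.

Her light, however, covers the entire trial, and five minutes of rest follow. Everything she scores is meant to happen with the cortex silenced. Whatever inhibition remains after the last pulse falls in the rest period, with ample time to clear before the next cue. She has no neighboring epoch to protect, and her question is only whether the region is needed for the task as a whole.

A fast train suits that question. She should confirm 2 mW at the patch cable tip, allow at least two months for expression, and run the experiment at 40 Hz as written.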